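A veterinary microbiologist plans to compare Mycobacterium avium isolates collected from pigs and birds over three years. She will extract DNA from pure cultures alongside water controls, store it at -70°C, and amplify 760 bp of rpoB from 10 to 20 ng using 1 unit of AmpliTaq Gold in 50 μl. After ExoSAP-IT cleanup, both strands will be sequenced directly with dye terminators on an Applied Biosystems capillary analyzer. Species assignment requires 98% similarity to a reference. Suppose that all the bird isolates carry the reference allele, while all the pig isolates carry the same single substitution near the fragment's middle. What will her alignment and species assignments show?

I'll follow the DNA through the procedure and look for anything that could create or hide one substitution. Three years at -70°C should do very little to it, and occasional damaged molecules would be swamped, since 10 to 20 ng represents roughly two to four million genomes. AmpliTaq Gold lacks proofreading, and its hot start can cause a little heat damage, but with that much template even a first-cycle error makes up a negligible share of the product. Direct sequencing reads the consensus. ExoSAP-IT digests leftover primers and dephosphorylates nucleotides without altering the interior of a double-stranded amplicon.

Then I wonder whether dye terminators, reagent lots or capillary runs could produce a false difference. Dye blobs, uneven peaks and compressions in GC-rich DNA do occur. To mislead her, though, one would have to yield the same clean wrong base in every pig isolate, its complement on the opposite strand, and neither in any bird isolate. Such artefacts generally depend on the strand and read position, and the middle of this fragment is where both reads should be at their best. I don't find that a credible threat.

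That leaves the arithmetic. One difference in 760 bases gives 99.87% identity, and trimming the primers and poor ends barely changes it. She would need about 16 differences to fall below 98%.

I expect her alignment to show two alleles separated by one clean, central substitution, confirmed on both strands. The bird isolates will match the reference at 100%, and the pig isolates will match one another and be about 99.9% identical to the reference. Every isolate will be assigned to M. avium, so the host-associated difference will be visible in the alignment while the species assignments stay the same.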